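How many things does a single designed change remove? Replacing phosphorylation sites with alanine is meant to remove only phosphates. Near a binding motif, it can also loosen a partner's grip, probably because the partner touches residues beyond the motif's core. Phosphorylation then looks more important than it is.

Similarly, deleting the Legionella adaptor IcmS should reveal which proteins need its help to enter host cells. As cultures reach stationary phase, however, the mutant also degrades a core part of its export machine, so even independent cargo appears dependent.

The mechanisms differ, but each experiment books two losses under one heading.

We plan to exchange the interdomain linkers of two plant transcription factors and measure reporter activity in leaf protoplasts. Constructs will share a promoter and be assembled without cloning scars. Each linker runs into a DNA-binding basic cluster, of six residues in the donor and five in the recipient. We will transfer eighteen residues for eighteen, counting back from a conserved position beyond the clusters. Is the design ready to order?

The cut sits against a functional neighbour, so this edit too could do two jobs. The linker is the declared target, like the phosphates or the adaptor. The cluster is the bystander, like the binding motif or the export machine. Counting back leaves one of the donor's six basic residues inside the transferred piece, and any harm it does would be blamed on the linker. Such a residue apparently silences an otherwise partly active Oct4 chimera. Whether these plant proteins respond similarly needs testing.

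Unlike the bacterial problem, this one cannot be avoided by harvesting earlier, so revise the design. Align both ends of the clusters, opening a gap inside the five-residue one. Exclude all six donor residues and retain all five recipient residues, whatever length results. Read across both junctions to confirm this. Order the original as a comparison, and test both against wild type at equal expression.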